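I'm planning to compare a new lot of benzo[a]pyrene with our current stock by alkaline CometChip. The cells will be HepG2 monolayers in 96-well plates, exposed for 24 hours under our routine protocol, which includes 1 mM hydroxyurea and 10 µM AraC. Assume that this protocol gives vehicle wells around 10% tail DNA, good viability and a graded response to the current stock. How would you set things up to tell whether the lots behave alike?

Keep your routine protocol. Those inhibitor concentrations raise vehicle damage in primary bronchial cultures at the air-liquid interface, where both should be cut fourfold. You have HepG2 monolayers whose controls stay low at full strength and which already respond to dose, so there is nothing to correct.

1. Seed the plates at your normal density, with both lots assigned to each plate. This keeps plate differences from passing for lot differences.

2. Prepare matching dilution series over your established range, with the same final DMSO concentration throughout. Allow at least three wells per condition, including vehicle.

3. Add 1 mM hydroxyurea and 10 µM AraC to treated and vehicle wells for all 24 hours. Bulky adducts are not themselves strand breaks, and the inhibitors make them visible by stalling repair after the DNA has been cut.

4. Measure viability in parallel wells, so that you can exclude doses at which cell death might contribute to the tails.

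5. Detach the cells, let the single-cell suspension settle into the chip's microwells, rinse off the excess and overlay with low-melting-point agarose.

6. Lyse in the cold, unwind in alkali and electrophorese at your usual settings. Keep the two lots on the same chip so that they experience the same conditions.

7. Neutralize, stain and image. Take the median percent tail DNA for each well, and subtract the mean of that plate's inhibitor-treated vehicle wells.

8. Repeat on three separate days with fresh dilutions, and compare the dose-response curves using day as the unit of replication.

Before starting, decide how large a difference would matter for your work. Accept the new lot if the confidence interval for the difference falls within that margin.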